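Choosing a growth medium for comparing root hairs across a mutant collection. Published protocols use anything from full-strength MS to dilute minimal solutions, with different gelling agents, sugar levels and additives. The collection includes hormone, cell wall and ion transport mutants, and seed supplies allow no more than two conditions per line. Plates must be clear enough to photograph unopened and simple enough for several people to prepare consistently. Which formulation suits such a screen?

I'd use buffered half-strength MS for the main screen and a low-phosphate version as the second condition. Half MS supports good hairs, comes premixed and is easy to compare with published work.

1. For the standard plates, use about 2.2 g/L MS basal salts, 0.5% sucrose and 1.95 g/L anhydrous MES (10 mM), adjusted to pH 5.7 with KOH, with 1% plant-grade agar. The buffer matters because transport mutants can shift the pH around their roots. With the usual 0.5 g/L MES, lines with overactive proton pumps can acidify the medium enough to score as short-haired when they would otherwise be long-haired. Modest sugar evens out growth. Leave out vitamins and hormones.
2. For the second condition, use phosphate-free MS salts with 10 µM potassium phosphate instead of the usual 625 µM, replacing the missing potassium with KCl. Low phosphate stimulates hairs, exposing lines that cannot respond, while standard plates leave room to see unusually long ones. Ideally, make both media from the phosphate-free base.

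Purified agar poured 3 to 4 mm deep is clear enough to photograph through. Gellan gum at about 0.8% is clearer and worth choosing for automated measurement, but its firmness depends on calcium and magnesium, which complicates work on wall and transport mutants. Either way, buy one lot for the whole screen, since phosphate and metal contamination vary.

Assuming Arabidopsis, stratify for two to three days, sow 1 cm apart, seal with Micropore tape and grow vertically at 22°C in long days. Photograph at five days, aiming for 10 to 15 roots per line and condition across three plates, each with the matching wild type. Score length and density in the mature zone, and note bursting and branching separately. Imaging at growth temperature limits lid fogging.

If wall mutants are your main interest, make the second condition high sucrose instead, around 4.5%, which brings out several conditional wall defects. For lines likely to differ in proton pumping, make it the standard recipe with only 0.5 g/L MES, to see whether their phenotype depends on buffering.

Before spending scarce seed, have everyone pour a batch from one written recipe and grow wild type on it, checking that it grows normally with this much MES. Start once their measurements agree and low phosphate clearly lengthens the hairs.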